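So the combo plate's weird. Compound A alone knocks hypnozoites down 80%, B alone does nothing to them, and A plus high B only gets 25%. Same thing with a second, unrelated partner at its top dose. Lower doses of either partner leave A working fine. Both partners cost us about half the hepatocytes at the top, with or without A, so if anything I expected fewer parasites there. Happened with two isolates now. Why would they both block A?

My best bet is that A still kills the parasites but sick hepatocytes fail to clear them, since two unrelated partners block it only at toxic doses.

1. Damaged parasites still stain until cleared, so host toxicity can push counts back up. The mechanism is unproven. Wash out and read three or four days later to see whether those forms disappear, though they may linger if the cells don't recover.
2. Damaged cells may stop activating A, as primaquine depends on host CYP metabolism. Test A with 1-aminobenzotriazole (about 100 µM, checking viability). Lost activity in an intact monolayer supports this.
3. Both partners could inhibit A's activation or uptake directly, though that needs a coincidence.

On the next plate, also pair A with an unrelated hepatotoxicant titrated to 50% cell loss. If that blocks A too, host damage is the explanation. Compare raw counts per well, treat toxic wells as unresolved, and score synergy or antagonism only at doses retaining at least 80% of nuclei.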